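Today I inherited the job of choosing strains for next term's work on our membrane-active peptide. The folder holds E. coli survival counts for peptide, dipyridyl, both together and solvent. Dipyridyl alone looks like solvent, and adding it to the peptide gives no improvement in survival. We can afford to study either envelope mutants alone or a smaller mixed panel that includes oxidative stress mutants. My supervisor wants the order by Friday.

Most people would start by crossing off the oxidative stress mutants, since chelation didn't rescue. But that rests on dipyridyl having suppressed radicals, which nobody measured. Even when harmless alone, it can increase radical signal, DNA damage and death with a membrane-active agent. Findings elsewhere are mixed, so I have to check our peptide.

I'll run solvent and peptide with 0, 250 and 500 µM dipyridyl in three independent cultures, measuring viable counts and hydroxyphenyl fluorescein fluorescence by cytometry, with unstained controls. Killing at each dose is log10(count without peptide / count with peptide).

I'll also compare both readouts in air and anaerobically without chelator, using anaerobic starters, purged medium and an obligate aerobe that must fail to grow.

If the signal drops to baseline while killing persists, and oxygen removal doesn't help survival, I can defend the envelope panel. If signal and killing fall together, I want the mixed panel. If the signal stays high, the chelator test gives me no grounds to exclude anything. For now, the oxidative stress mutants stay on the order.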